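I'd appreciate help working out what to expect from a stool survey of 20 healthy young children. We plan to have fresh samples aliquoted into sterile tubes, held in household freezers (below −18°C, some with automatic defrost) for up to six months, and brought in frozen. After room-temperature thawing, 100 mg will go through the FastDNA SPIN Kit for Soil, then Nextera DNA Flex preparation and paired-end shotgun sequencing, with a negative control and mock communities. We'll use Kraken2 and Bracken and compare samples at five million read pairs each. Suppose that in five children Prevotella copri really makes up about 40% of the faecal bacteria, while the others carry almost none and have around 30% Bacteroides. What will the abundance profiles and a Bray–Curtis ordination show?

The contrast you describe is very large. Bray–Curtis dissimilarity on proportions is one minus the abundance two samples share, so the P. copri difference alone puts children from different groups at least about 0.4 apart.

Could months in a household freezer blur that? Defrost cycles and thawing can damage some cells more than others, but the samples stay frozen during storage, which greatly slows growth and nucleases, and DNA from ruptured cells is still recovered when you extract whole stool. To erase the pattern, storage would have to destroy nearly all the Prevotella DNA while sparing that of Bacteroides, a related Gram-negative genus. Modest shifts in percentages are all I would expect.

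The five children will therefore show profiles dominated by P. copri (Segatella copri in newer databases), at very roughly 40%, while the other fifteen will show almost none and abundant Bacteroides. In the ordination, the five will form a clearly separate group, most likely along the first axis, with the fifteen spread out according to their other taxa.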